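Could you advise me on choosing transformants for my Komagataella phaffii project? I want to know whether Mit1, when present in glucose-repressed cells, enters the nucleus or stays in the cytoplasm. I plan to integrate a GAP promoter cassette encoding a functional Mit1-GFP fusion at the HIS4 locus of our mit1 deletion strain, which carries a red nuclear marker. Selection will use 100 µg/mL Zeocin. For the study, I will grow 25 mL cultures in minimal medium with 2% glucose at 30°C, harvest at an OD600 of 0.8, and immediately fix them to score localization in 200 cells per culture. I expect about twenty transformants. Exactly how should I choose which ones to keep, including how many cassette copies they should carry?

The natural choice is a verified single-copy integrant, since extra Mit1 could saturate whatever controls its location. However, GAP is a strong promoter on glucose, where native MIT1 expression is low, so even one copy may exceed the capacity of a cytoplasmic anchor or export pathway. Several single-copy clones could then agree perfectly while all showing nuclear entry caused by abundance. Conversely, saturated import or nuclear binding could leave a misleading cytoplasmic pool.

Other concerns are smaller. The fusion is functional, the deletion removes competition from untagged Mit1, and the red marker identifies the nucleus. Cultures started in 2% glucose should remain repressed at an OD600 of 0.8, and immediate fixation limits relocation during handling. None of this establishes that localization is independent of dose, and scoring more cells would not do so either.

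Would clones with more copies settle that? One copy is the lowest dose this cassette can supply, so adding more could not exclude saturation that had already occurred. The question is also where Mit1 goes when it is present in repressed cells, which makes forced expression part of the design. The cassette only needs to supply enough intact fusion to see. Since GAP is strong on glucose, and the cells stay on glucose until fixation, one copy will probably do that.

The plan is therefore to streak the transformants to single colonies, confirm both HIS4 junctions by PCR, and measure copy number by qPCR against a single-copy gene. Keep three independent single-copy clones that grow normally in the glucose medium, choosing without regard to where the GFP appears. Check that their fluorescence after fixation exceeds that of the untagged parent, and that an anti-GFP blot shows full-length fusion, since free GFP would report its own location. Extra copies are needed only if the signal proves too faint.

Twenty transformants are likely to supply three suitable clones, and the result should be reported as the localization of GAP-driven Mit1-GFP.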